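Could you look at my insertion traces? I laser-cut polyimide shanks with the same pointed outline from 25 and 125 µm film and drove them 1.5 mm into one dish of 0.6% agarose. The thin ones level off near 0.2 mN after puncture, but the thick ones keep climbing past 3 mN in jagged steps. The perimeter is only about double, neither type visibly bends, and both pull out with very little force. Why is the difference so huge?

My best bet is that the two shanks crack the gel differently. A thin, sharp tip advances a straight crack and follows it at nearly constant force. A thick one tends to form branched, cone-shaped cracks and compress the gel ahead, with each jagged step marking a buildup of load and then a fracture. The same outline doesn't give the same sharpness, because your thick tip ends in an edge 125 µm tall. Results vary between labs, and sharp probes can also show climbing force, so confirm this in your gel.

Perimeter scaling mainly applies to sidewall friction, and your easy withdrawal argues against that. Frontal area is five times larger, but that alone should give a higher plateau, perhaps around 1 mN, rather than a continuing climb.

I'd consider the causes in this order:

- Conical cracking would leave a ragged, branched track, with penetration falling short of stage travel. Use film of about 50 µm or less with a point near 20 degrees, or try beveling the tip through its thickness to about 20 to 30 degrees on fine lapping film.
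- Laser burrs or char, often worse in thicker film, could be snagging gel. Inspect the tips edge on, then sonicate in isopropanol and polish.
- A shallow gel could be getting squeezed against the dish, in which case the climb starts sooner in thinner gel. Use at least 10 mm.

The quickest check is to film both types from the side in a cuvette with oblique lighting, matching the force drops to events at the tip. DiI at 2 mg/mL in ethanol on the surface enters cracks and shows their shape, a few seconds late. Then compare five beveled and five untouched insertions at the same speed, using fresh sites and rinsing between runs. If beveling restores a plateau, tip geometry is your answer. If it doesn't and the crack is straight, drive to 3 mm to see whether the force settles once the whole taper is buried, which would point to the taper wedging open a crack.

I wouldn't carry the fifteenfold ratio over to brain, which is tougher and may not crack in these ways. Compare both in fresh tissue before choosing a thickness.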